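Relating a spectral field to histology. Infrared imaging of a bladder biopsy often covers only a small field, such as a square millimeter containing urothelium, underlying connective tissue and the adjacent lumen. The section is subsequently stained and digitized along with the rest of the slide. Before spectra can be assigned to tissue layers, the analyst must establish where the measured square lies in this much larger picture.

A spot that is empty in one image of a section should also be empty in the other. No comparable rule says which spectral cluster belongs with which stain color. A good score enforces the first relationship gently and leaves the second open.

Mutual information (MI) leaves both open. Even with a dedicated background class, it rewards tissue that coincides with glass, and its maximum can drift to partly empty regions. Restricted mutual information adds the missing preference:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

In this expression, m is the proportion of pixels labeled background in one image only, and b is the proportion so labeled in both. Use α = 0.25 and a single logarithm base. The final term vanishes when b = 0.

To apply it, identify spectral background from raw integrated absorbance, since scattering correction makes empty pixels resemble tissue. Identify stain background as near-white pixels after subtracting the glass color in optical density space. At a common pixel size, divide the remainder into about eight spectral and ten stain clusters. Evaluate RMI at each position, including background in MI, and select the highest. Accept the placement only if internal structures align, m is small, and modest changes to α and cluster counts leave it in place.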